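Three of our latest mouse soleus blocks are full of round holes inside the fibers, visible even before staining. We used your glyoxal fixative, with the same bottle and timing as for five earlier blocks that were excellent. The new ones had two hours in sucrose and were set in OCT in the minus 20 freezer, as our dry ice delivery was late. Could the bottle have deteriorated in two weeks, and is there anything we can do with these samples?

The bottle is very unlikely to be at fault. Those holes are almost certainly ice crystal damage from slow freezing at minus 20, helped by the short sucrose step.

The damage is permanent, and refreezing won't repair fixed tissue. Try sections near the tissue's edge, which froze fastest. Fiber counts and typing may still work where outlines survive, but exclude these blocks from fiber size and fine structure measurements.

Next time, use 15% sucrose until the muscle sinks, then 30% overnight at 4°C. Blot, embed in minimal OCT, freeze in isopentane chilled with dry ice or liquid nitrogen, and store at minus 80. One spare muscle done this way with the same bottle should confirm the cause.

If the delivery is late again, fixed samples can wait a few days in sucrose in the fridge.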